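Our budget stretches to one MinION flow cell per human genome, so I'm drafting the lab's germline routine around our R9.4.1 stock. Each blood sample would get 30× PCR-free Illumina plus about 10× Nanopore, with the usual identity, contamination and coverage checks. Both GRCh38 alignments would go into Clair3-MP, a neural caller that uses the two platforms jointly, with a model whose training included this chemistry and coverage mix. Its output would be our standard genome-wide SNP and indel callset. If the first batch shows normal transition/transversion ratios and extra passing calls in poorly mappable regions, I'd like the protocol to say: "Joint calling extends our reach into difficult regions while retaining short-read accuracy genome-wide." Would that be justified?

The design is reasonable. Long reads can anchor variants where short reads map ambiguously, the model has seen this chemistry and coverage mix, and identity checks on both datasets guard against combining different people. The question is whether the proposed evidence supports each half of the sentence.

Extra passing calls in poorly mappable regions are what real gains would look like. They are also what mismapped paralogous reads would produce. Because differences between paralogues arose as real mutations, they can have a plausible transition/transversion ratio, and millions of easy SNPs would dominate the genome-wide figure anyway.

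Retaining short-read accuracy is the larger problem, because the callset includes indels, about which that ratio says nothing. R9.4.1 reads make systematic indel errors, especially in homopolymers, and at 10× a heterozygous allele has only about five supporting reads. The model may have learned to defer to Illumina there, but matched training does not guarantee it. A joint caller reconsiders every candidate, so it can lose or misgenotype variants that Illumina alone would get right. You could therefore gain difficult SNPs, lose indel accuracy elsewhere, and still pass both checks. That loss is only a risk, but your sentence asserts that it does not happen.

The sentence would not be justified on this evidence. Before making joint output the standard, run one Genome in a Bottle sample excluded from model training, using public R9.4.1 and Illumina reads downsampled to your depths to avoid spending a flow cell. Compare joint and good Illumina-only calls against the truth set, with precision and recall separated by SNPs and indels in ordinary, homopolymer and poorly mappable regions. Adopt joint calls for the classes where they match or beat Illumina alone, and limit the protocol's claim to those.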